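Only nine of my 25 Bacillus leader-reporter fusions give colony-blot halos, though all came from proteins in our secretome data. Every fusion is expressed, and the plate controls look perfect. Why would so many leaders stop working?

My best bet is that many of those leaders work and the colony blot is missing them. A halo needs enough reporter to escape the wall, survive proteolysis and bind the membrane, and a strong control says little about weaker fusions. Your secretome probably came from liquid cultures, too.

Grow all 16 negatives, two positives, a leaderless reporter and empty vector in the secretome medium. Sample in late exponential and early stationary phase, then run Westerns on matched amounts of cells and TCA-precipitated supernatant, with a cytoplasmic marker for lysis. Judge each supernatant band as a share of that fusion's total, allowing for concentration, because a trace of a very abundant fusion may just be leakage.

1. Mature reporter in the supernatant, at a share clearly above the leaderless control, means the plate missed it. Rank the leaders in liquid instead.
2. Precursor stuck in the cells suggests a poor match with this reporter, which is common in Bacillus. Check the predicted cleavage site, retain five to ten native mature residues, or lower expression.
3. Fragments or a fading signal suggest proteolysis. Harvest earlier or, in B. subtilis, use WB800.
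4. Mature reporter remaining with the cells suggests retention in the envelope. Check for lipoprotein signals and membrane anchors.

Run all 25 through SignalP while the cultures grow, because secretomes include proteins released by lysis or shedding, whose N termini may never secrete a reporter. If convincing leaders still fail, test them on their own tagged proteins or a second reporter, such as staphylococcal nuclease.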